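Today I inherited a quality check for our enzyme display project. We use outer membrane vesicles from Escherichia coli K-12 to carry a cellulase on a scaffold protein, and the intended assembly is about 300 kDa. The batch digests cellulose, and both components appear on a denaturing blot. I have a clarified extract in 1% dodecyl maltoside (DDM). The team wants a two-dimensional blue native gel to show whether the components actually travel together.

Dissolving a vesicle puts its lipid into solution along with its proteins, so a transparent extract can still be full of lipid. That may be why such samples sometimes smear on native gels. If I load ours as it stands, I could miss the paired spots and reject a good batch. Neither a desalting column nor another clearing run is likely to protect me.

Our assembly is comfortably larger than a 100 kDa cutoff, while DDM micelles fall below it, so I can rinse it on a regenerated cellulose ultrafilter of that size. In the cold room, I will combine 50 µl of extract with 450 µl of native buffer containing 0.5% DDM and spin gently until 50 µl remains. I will then recheck the protein concentration and add 0.5 µl of 5% G-250 per 20 µl right before the run.

I cannot assume that this sparsely tested treatment suits E. coli. An equal load of untouched extract will show whether alignment improves or the assembly breaks up, and blotting the filtrate will reveal any escaped cellulase.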